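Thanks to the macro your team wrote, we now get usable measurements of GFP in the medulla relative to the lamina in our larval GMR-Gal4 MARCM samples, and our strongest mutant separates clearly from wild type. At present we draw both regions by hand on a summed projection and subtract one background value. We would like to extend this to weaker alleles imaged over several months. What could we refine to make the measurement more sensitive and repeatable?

Your biggest gain will probably come from standardizing the regions. Draw them blind to genotype on a counterstain such as 24B10, with GFP hidden, and sum only slices between fixed landmarks. Leave a small, constant gap below the lamina so its bright signal cannot spill into the medulla.

Mask Bolwig's nerve, the larval optic nerve, and its terminal before summing. It runs through the stalk and past the lamina and expresses GFP despite Tub-Gal80, which can inflate the ratio when clones are small. Confirm its labeling and course in clone-free larvae of your full MARCM genotype.

Next, measure background in unlabeled tissue beside each region, using the same slices, and subtract that mean multiplied by the region's area from its integrated intensity. Small background errors matter most in the dimmer medulla.

Keep staining, orientation and acquisition settings constant, avoid saturating the lamina, and check a fluorescent standard each session. Include wild type and your strong mutant in every batch. Match stages by ommatidial rows and record clone size, because GMR-Gal4 also labels R7 and R8, whose normal medulla signal makes small clones especially noisy. Set a minimum clone size beforehand.

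Analyze log ratios, with larvae as replicates and batch in the model. Try the changes on existing stacks, use the control variance to choose sample sizes, then freeze the macro and save every region.

If weak alleles still overlap wild type, add Ro-tau-lacZ and count R2-R5 bundles beyond the lamina, which removes the R7 and R8 baseline. This marker also labels Bolwig's nerve, so exclude it again.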